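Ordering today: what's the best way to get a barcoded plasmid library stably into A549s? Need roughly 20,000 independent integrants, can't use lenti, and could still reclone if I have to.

I'd reclone into a piggyBac vector with puromycin resistance, since random plasmid integration is inefficient and produces concatemers of mixed barcodes. Order the vector, hyperactive transposase (plasmid or mRNA), Lipofectamine 3000 and electrocompetent bacteria. Aim for a million transformants so random barcodes are rarely shared.

Transfect about 10 million cells at 3:1 donor to transposase. Even 1% stable integration gives 100,000 founders. After 48 hours, select with about 1 µg/mL puromycin, including dilution plates to count founders and a control without transposase.

Pilot lower donor doses with carrier DNA to approach one copy per cell, and allow two weeks for free plasmid to clear before checking copy number or sequencing.

If exactly one copy is essential, use a Bxb1 landing pad, though building that line takes a couple of months.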